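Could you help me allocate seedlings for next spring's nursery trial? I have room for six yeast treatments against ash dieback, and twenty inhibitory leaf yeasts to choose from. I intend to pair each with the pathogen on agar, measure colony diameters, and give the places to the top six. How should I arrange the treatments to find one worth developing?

Settle how you choose the six first. Diameter rankings miss most yeasts that prevent regrowth, because these inhibit by about a third, just as the others do. Your top inhibitor could leave the fungus fully viable.

Run three plates per pairing against at least two pathogen strains, since loss of regrowth can be strain-specific. Include pathogen-only plates and a non-antagonistic isolate, which itself cuts growth by roughly 15–30%. Before controls reach the rim, calculate inhibition as 100 × (C − T)/C, where C is the diameter alone and T the diameter with yeast.

Then move equal pathogen plugs from every plate onto fresh medium. At two weeks, score regrowth as a percentage of the untreated control. Retest zeros using washed, yeast-free mycelium, as material traveling with the plug may suppress a living fungus.

Yeasts that abolish one strain's regrowth and inhibit the rest are a reasonable opening choice, though the seedlings must tell you whether they protect better. After verifying identity and safety, divide your six places between these and reversible inhibitors, with untreated seedlings alongside.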